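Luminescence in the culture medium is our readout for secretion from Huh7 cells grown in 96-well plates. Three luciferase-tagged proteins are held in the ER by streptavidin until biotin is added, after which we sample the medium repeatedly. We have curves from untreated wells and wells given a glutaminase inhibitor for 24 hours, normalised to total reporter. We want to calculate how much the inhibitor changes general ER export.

Measure transport with a second release mechanism and with an endogenous cargo that needs none. The need for both follows from what the plate reader times.

A molecule's mean time to reach the medium is T = R + E + P. Here R covers biotin uptake and unhooking, E covers ER-to-Golgi transport, and P covers the remaining journey. Treatment therefore gives

ΔT = ΔR + ΔE + ΔP.

Averaging over three hooked proteins reduces noise but preserves any shared ΔR. All three can thus be late when ΔE is zero. Each unwanted term needs attention.

1. Replace R. Fuse a secretory reporter to self-aggregating mutant FKBP and release it with 50 µM synthetic FKBP ligand. Supply both triggers in the well's own treatment medium.

2. Eliminate R. Knock a SNAP-tag into the ERGIC-53 locus and image every few seconds by inclined illumination. Track new peripheral puncta, set their appearance to time zero, and compare initial intensity slopes. This only approximates export, because ERGIC-53 recycles.

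3. Exclude P. Image fluorescent versions of the released cargoes each minute until their intensity G within a Golgi marker peaks. Fit (G − Gbaseline)/(Gmax − Gbaseline) = 1 − exp(−kt), allowing a lag if residuals demand it. The half-time of the rise is ln(2)/k.

4. Allow E to change over time. Run all assays untreated and at 2 and 24 hours, with brief starvation to check that they detect slowing. Start with three independent experiments and about 20 imaged cells per condition.

5. Calculate a treated-to-control ratio and confidence interval for each assay. Infer general slowing only if both release systems and ERGIC-53 show it. A delay limited to hooked proteins could reflect either their release or their sorting.

With prolonged starvation, a hooked reporter can remain roughly twice as slow while the other two readouts look normal, enough to reverse a conclusion. Whether this inhibitor behaves similarly is unknown, and step 4 will test it.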